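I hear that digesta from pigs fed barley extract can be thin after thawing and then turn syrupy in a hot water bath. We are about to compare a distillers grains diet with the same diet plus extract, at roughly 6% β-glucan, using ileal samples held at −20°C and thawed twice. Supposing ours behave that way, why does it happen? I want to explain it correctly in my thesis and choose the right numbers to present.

Expect it to happen, but treat the cause as unproven. In such samples, the extract supernatant starts at or just above the control. Once both are heated, it is several times to nearly a hundred times as viscous, with distillers grains giving the larger differences.

Freezing may make β-glucan insoluble, and heat may dissolve it again. Alternatively, heat may produce a thickness that the fresh digesta never possessed. You can firmly attribute the large response to the extract. You cannot assign it all to β-glucan, which makes up only about a quarter of a product that also contains starch and other polysaccharides.

The procedure is the same under either explanation. Spin both diets' samples for 10 minutes at 12,000 × g and read the supernatants at 20°C and 129 s⁻¹. Give them all 10 minutes at 80°C, cool them and reread. Controls roughly double, so judge heated extract samples against heated controls.

In your thesis, offer both explanations as possibilities, call neither reading gut viscosity, and present both sets of numbers.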